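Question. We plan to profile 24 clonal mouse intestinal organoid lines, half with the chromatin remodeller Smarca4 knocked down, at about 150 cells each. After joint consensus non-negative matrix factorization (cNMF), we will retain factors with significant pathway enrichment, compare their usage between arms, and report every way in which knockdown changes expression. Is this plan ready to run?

Model answer. Not quite. Candidates must resemble a known pattern before anyone examines them. Such requirements lose real but atypical cases, leaving survivors that flatter the pattern. Antibodies against a kinase's target motif, for instance, also bind partial matches, so listing only perfect matches undercounts the sites detected.

Here the required pattern is a pathway. After ARID1A knockdown in some pancreatic cancer lines, an unenriched, weakly coexpressed factor marks cells that differ from one another, probably because each derepresses different genes. In organoids this is only a suspicion, but the filter would hide such a response and understate heterogeneity.

An unenriched factor should therefore be tested as a possible axis of variability. Using its top 20 genes, measure pairwise similarity among the top 5% of cells with nonzero usage. Correlate each clone's median usage with its dispersion, the median distance of its cells from their centroid. Compare both statistics with factors refitted to 30 datasets in which each gene is shuffled independently. A variability axis should show unusually low similarity and an unusually positive correlation. Check that these survive depth matching, seek support from chromatin accessibility, and allow the genes to differ in a replicate.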